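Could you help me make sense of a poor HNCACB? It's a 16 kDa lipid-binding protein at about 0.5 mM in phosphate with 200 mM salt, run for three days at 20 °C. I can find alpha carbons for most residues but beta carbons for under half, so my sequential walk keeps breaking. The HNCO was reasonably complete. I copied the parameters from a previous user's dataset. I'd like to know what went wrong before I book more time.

Most likely you ran short of sensitivity. HNCACB is far weaker than HNCO, and beta peaks often disappear first when tumbling is slow, as it will be at 20 °C. Your salt also costs signal on a cryoprobe.

Check the inherited parameters first, though, because that is free. The carbon carrier should be around 40 to 45 ppm, with the sweep and pulses covering roughly 15 to 75 ppm. The alpha to beta transfer delay should total about 7 ms, often entered as a 3.6 ms half delay. A shorter one favors alpha peaks. Also display negative contours, since betas have the opposite sign.

Losses concentrated among alanines, serines and threonines point to carrier or bandwidth, while losses among the weakest HNCO peaks point to relaxation. Uniformly weak betas beside strong alphas suggest the delay.

Before booking days, recalibrate the pulses and compare short proton-carbon planes at 20 and 30 to 35 °C, with 50 to 100 mM salt if the protein tolerates it. Then record a CBCA(CO)NH, which is more sensitive, and an HNCACB with the delay roughly doubled to favor betas. An HNCA and HN(CA)CO can bridge remaining gaps.

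If signals stay weak, check for oligomers or mixed lipid occupancy, and fall back on deuteration.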